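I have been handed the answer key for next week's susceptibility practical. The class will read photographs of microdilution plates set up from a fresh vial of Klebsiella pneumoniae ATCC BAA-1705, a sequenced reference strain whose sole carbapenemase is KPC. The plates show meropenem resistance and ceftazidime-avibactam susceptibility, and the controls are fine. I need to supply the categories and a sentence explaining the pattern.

I should start from the strain's known enzyme content, which settles the interpretation. With an uncharacterized isolate, I would test directly for metallo-β-lactamases, since some producers look susceptible to ceftazidime-avibactam at the zinc levels in ordinary broth. This vial holds a reference strain with KPC as its only carbapenemase, and KPC does not need zinc. I can apply the usual breakpoints without extra assays. My key will say that the strain resists meropenem because KPC hydrolyzes it, and is susceptible to the combination because avibactam inhibits KPC and protects ceftazidime.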